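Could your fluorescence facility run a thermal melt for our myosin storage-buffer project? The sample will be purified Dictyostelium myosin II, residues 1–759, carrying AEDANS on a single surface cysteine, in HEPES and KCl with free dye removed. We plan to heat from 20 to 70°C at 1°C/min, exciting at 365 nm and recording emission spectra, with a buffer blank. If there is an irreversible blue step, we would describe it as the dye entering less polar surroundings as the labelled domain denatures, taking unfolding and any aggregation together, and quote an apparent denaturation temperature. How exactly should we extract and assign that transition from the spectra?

The familiar expectation that unfolding shifts emission to the red comes from buried fluorophores becoming exposed. Your AEDANS starts on the surface, and myosin motor domains generally denature irreversibly and aggregate, so a blue shift is plausible. Because your wording includes both processes, you need not separate them.

Excitation at 365 nm is on the long side of the AEDANS band but adequate, and it avoids tryptophan excitation and the resulting energy transfer. Water Raman scatter falls near 417 nm, well below emission around 490 nm. Free dye has been removed, and HEPES drifts only modestly with temperature. Heating and turbidity will change brightness, but a measure of spectral position largely cancels that. None of these looks likely to undermine the melt.

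I would subtract the temperature-matched blank and calculate the intensity-weighted mean wavelength over a fixed window of 440 to 600 nm, summing wavelength times intensity and dividing by summed intensity. Plot that against measured sample temperature, then fit a sigmoid with separate sloping baselines before and after the step. The apparent denaturation temperature is where the curve lies halfway between those baselines, and it should sit close to the minimum of the first derivative. This is the midpoint of the optical change, which need not mean half the molecules have denatured, since the brighter state weighs more.

To establish irreversibility, cool to 20°C and compare that spectrum with the starting one. If the shift persists, assign it to the dye entering less polar surroundings during denaturation of the labelled motor domain, including any aggregation. Quote the midpoint with the buffer, protein concentration and 1°C/min rate, since it is a kinetic quantity rather than an equilibrium one.

I expect this to work well for comparing your buffers, so go ahead with the proposed run and interpretation.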